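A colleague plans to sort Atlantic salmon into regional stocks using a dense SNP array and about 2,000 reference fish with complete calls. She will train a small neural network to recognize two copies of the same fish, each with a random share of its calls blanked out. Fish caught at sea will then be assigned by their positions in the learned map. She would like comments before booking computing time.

The plan should include a second corruption, allele flipping. Blanking appeals because every remaining call is true. However, when a small encoder sorts densely genotyped dogs into clades, blanking alone makes roughly four times as many held-out errors as flipping, and extra blanking does not close the gap. That advantage is not established in salmon, whose stocks may differ more subtly, so she needs her own comparison.

For each copy, she should draw separate flipping and blanking rates uniformly from almost zero to 0.99. A homozygote chosen for flipping becomes a heterozygote, and a chosen heterozygote becomes either homozygote with equal probability. Blanking comes second, followed by one-hot encoding with missing as a fourth state. The rates need not resemble real genotyping error.

She should train with blanking, with flipping and with both, repeating each under several seeds, and assign withheld reference fish to stocks by their three closest training fish. If flipping beats blanking by more than the seed variation, it becomes her main corruption. If not, she should use whichever option assigns stocks best.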